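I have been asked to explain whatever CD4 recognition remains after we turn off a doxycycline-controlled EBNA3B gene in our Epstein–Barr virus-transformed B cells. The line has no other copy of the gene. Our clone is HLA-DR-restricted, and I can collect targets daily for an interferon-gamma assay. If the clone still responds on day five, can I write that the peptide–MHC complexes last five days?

That would mistake resupply for complex lifetime. In these lines, class II display of EBNA3B recovers substantially after being erased, even two days after shutoff, which points to supply from existing protein.

I can erase it because 20 minutes on ice in pH 3.1 citrate–phosphate strips class II epitopes as well as class I, leaving cells alive. Once I've confirmed survival, loss and return for our epitope with expression on, I'll strip parallel cultures at shutoff and 48 hours later, neutralise, wash and reculture. Fixing samples immediately and daily beside unstripped cells, I'll count returning recognition as resupply.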